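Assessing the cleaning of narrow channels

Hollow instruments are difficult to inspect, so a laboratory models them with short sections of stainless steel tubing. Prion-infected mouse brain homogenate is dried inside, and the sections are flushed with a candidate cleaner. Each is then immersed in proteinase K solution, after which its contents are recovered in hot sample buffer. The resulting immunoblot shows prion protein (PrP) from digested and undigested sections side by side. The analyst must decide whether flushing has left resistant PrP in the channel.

A quick reading may declare a contaminated channel clean because no bands have moved down to 19–30 kDa. That expectation comes from homogenates, in which the protease trims about 6–8 kDa from disease-associated PrP. When the protein is dried onto steel and digested in place, it can instead persist more faintly at its original 25–35 kDa. Such bands are easily mistaken for failed digestion. Matched uninfected tubing allows the two to be distinguished.

First, coat sections with infected or uninfected homogenate, and dry and wash them alike. Include water and sodium hydroxide treatments for comparison with the cleaner. Prepare all sections, and both free homogenates, with and without protease.

Second, digest initially with 25 µg/mL proteinase K for 30 minutes at 37°C, with agitation and the channels filled. Add reducing sample buffer to the digest itself so that released fragments are kept, and heat at 95°C for 10 minutes. Handling the liquid as infectious, load equal tubing equivalents, probe for the PrP core and inspect both size ranges.

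Third, validate the run. Infected and uninfected water-treated sections must both give distinct signal when undigested. Digestion must shift the infected homogenate and clear both the uninfected homogenate and the uninfected tubing. The last result matters most, because it shows that attachment to steel does not itself preserve normal PrP. If that tubing retains signal, titrate the protease until it clears.

Finally, count PrP that survives on infected tubing as resistant, whether shifted or unshifted. Some loss of intensity is expected, and no fixed proportion need remain. After flushing, such signal represents residual contamination.

Support for the unshifted pattern is confined to one strain on steel beads under one set of conditions. Tubing, other strains or stronger digestion may produce a shift, which the water-treated sections will reveal. A seeding assay can confirm activity, but a negative blot cannot replace a bioassay for infectivity.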